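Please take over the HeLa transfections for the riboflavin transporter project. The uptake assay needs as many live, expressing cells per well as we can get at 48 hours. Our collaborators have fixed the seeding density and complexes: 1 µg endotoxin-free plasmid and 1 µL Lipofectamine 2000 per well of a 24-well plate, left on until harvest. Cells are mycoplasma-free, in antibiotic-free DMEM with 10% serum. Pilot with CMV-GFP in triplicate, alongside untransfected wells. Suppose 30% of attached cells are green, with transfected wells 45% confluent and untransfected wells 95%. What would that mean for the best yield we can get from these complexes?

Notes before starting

Thirty percent green at 45% confluence is about 14% of the well covered by expressing cells, or one for every seven cells in a control well. Confluence is a crude count, but changes in spreading probably wouldn't explain a twofold gap. Before treating that yield as a limit, I need to account for the missing half of the culture.

Endotoxin, mycoplasma and antibiotics are already excluded. Spent medium would hurt the crowded controls first. One microlitre of lipid per microgram is lean, so delivery could be mediocre, but failed delivery alone would leave a full well of dark cells. Something in the treatment is killing cells or stopping them dividing.

That damage is unlikely to fall evenly. Over two days with the complexes, the cells taking up most get the most lipid, cytosolic DNA and GFP. They can respond by shutting down translation, arresting or undergoing apoptosis, while lightly loaded neighbours keep doubling. If 60 of 100 cells expressed early, half of those died, the rest stalled, and the other 40 grew to 70, I would see exactly 30% green. So my endpoint can't distinguish poor delivery from good delivery followed by loss, and only the first would cap the yield near this level.

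I can't change the dose, density or exposure, but I can try keeping those cells alive. Blocking caspases should preserve them if apoptosis dominates, though it would do little for arrest or direct membrane damage.

I would therefore read the pilot as a yield we can already reach, with the maximum still unknown. I'm confident of that, and less sure how much is recoverable. I'll repeat the same transfection with Q-VD-OPh or vehicle from the start, counting live green cells per well and dead cells, floaters included, at 16, 24 and 48 hours. If the inhibitor raises the final count, I'll confirm with the transporter plasmid that riboflavin uptake rises too before proposing it to our collaborators.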